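Can a solution that passes its control still distort your experiment? In mildly acidic broth, bacteria may grow normally with concentrated phosphate, yet be inhibited far more by an organic acid when that phosphate is present. Raised ionic strength is a possible reason, and a buffer-only tube reveals nothing.

In plant microscopy, a salty wash that suits one family of antibodies can leave another staining faintly, probably by loosening its hold on cell wall sugars. The target then looks scarce. In both cases, an abundant supporting ingredient seems innocent until something vulnerable depends on it.

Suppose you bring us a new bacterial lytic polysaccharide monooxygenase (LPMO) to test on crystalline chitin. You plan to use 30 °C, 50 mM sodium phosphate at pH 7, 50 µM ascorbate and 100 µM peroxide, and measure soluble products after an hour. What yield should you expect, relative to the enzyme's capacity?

One component outnumbers your reactants hundreds of times and is never varied. At that excess, even feeble interactions can obstruct a reaction. Here phosphate corresponds to the salty wash, and scarce ascorbate could expose its effect as the acid does in broth. The yield may read low, making a good enzyme look poor. This is only a suspicion, since some LPMOs, including a bacterial one, barely respond.

In a sensitive LPMO, phosphate slows reduction of the active-site copper about tenfold and hastens inactivation during peroxide-driven turnover. Slower reduction costs product only when reducing the copper again becomes limiting, because each reduction supports around twenty cleavages.

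We recommend running phosphate beside MOPS and Bis-Tris at matched pH and temperature. Book our anaerobic stopped-flow instrument to measure reduction, and record full peroxide consumption curves for initial rate and total turnover. If a curve flattens with peroxide left, add fresh enzyme, since renewed consumption indicates inactivation. Report reduction, initial rate and lifetime separately for each buffer.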